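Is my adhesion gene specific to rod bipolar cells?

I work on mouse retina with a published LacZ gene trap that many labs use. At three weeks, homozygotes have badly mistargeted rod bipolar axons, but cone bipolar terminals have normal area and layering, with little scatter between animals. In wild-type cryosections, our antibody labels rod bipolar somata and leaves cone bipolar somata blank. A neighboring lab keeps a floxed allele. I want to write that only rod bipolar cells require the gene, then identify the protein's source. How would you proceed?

Turn that floxed allele into a verified germline deletion and remeasure the cone bipolar cells before claiming specificity. A trap generally keeps the coding exons, so splicing past the cassette can preserve enough function to spare an entire cell type while another fails badly. Low scatter cannot rule this out.

1. Make sure recombination disrupts the coding sequence early, and mate floxed males with Sox2-Cre females.
2. Genotype for the deletion, then backcross for around five generations to lose Cre and standardize the background.
3. Mate heterozygotes together. A quarter of the pups should be null and a quarter wild type, so 40 pups give roughly a 90% chance of six or more of each, assuming normal survival.
4. Show that the protein is gone by western blot, using a validated antibody or epitope tag.
5. Keep heterozygotes as their own group, since one missing copy can cause defects.
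6. Compare deletion and trap for area and layering in both cell classes, matching age and background. Assay correctly spliced transcript and full-length protein too.

The last step decides the matter. Evidence for this kind of sparing is limited and inferred from phenotypes, and a trap that passes these checks can stay in use. Until then, write "no cone bipolar defect was detected with this allele."

Also recheck those blank somata. A section through the cell body can miss protein concentrated near the processes, and expression may peak earlier. Follow it through development with single-cell sequencing or a tagged allele, and image whole cells.

To find the source, use floxed-over-deletion mice with deletion heterozygotes as your baseline. This avoids any effects of the trap itself, though evidence for those is weak. Remove the gene from candidate populations singly and in combination, and judge each against the null, because neighboring cells may raise their expression and mask the loss.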